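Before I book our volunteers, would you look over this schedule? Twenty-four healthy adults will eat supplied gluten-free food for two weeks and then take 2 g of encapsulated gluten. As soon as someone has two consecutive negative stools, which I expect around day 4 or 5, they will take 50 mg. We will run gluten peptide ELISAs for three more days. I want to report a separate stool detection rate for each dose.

Reverse the order. After 2 g, stools can stay negative for days and turn positive again a week or more after dosing, at concentrations like those from 50 mg. Your two-negative rule would let that carryover inflate the small dose's rate.

Keep your run-in, confirm negative stools, give 50 mg, and wait about four days before giving 2 g. If the large dose must come first, wait longer than a week and require negatives too. A fortnight is cautious but unvalidated.

Homogenise every bowel movement and assay at least two aliquots. Urine testing helps reveal lapses, though it can miss small ones.

Time each positive from all earlier doses, allowing 0.5 to 3 days for 50 mg and 0.5 to at least 8 days for 2 g. If a dose's only positives fit both windows, enter "indeterminate, possible carryover" and report rates counting those cases as detected and as undetected.

These windows have little evidence behind them. If you keep your original order, check carryover by giving some volunteers only 2 g, with the same negative-stool rule and sampling.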